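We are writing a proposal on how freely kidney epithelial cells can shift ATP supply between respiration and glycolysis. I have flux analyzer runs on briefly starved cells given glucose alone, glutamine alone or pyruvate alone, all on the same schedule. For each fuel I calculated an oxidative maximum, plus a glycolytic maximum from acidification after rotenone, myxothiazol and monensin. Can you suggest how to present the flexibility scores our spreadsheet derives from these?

Glycolytic maxima like these come from counting each proton released after the drugs as one ATP. However, some acid can appear even without sugar, making cells seem able to switch pathways when they may not be. Label each sugar-free maximum as apparent capacity, B, and divide it by the glucose maximum. A ratio near one sixth is plausible, though evidence is sparse and yours may differ. Within each run, recompute all scores with B removed from the glycolytic maxima. Show both versions, since subtraction is unvalidated, and build the proposal on conclusions they share.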